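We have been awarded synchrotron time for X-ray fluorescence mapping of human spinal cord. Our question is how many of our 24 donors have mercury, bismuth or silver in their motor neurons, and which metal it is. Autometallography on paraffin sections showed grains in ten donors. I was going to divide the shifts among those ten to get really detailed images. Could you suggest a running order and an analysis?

Divide the shifts among all 24 donors, even if each scan must cover less tissue. X-ray fluorescence detects an element whatever its chemical form. Your stain, for all its sensitivity, needs reactive inorganic deposits, so the 14 negatives may contain measurable metal. The beam can also miss traces that stain well, which makes each technique an unsafe filter for the other.

1. Cut adjacent sections for staining and scanning, leaving the scanned one undeveloped because the developer adds silver. Match the same anterior horn in both.
2. Stain alongside a known positive and a counterstain-only section, which helps distinguish pigment from grains. Record the percentage of motor neurons with ten or more grains.
3. Ask the beamline scientist for settings, spectral overlaps and detection limits for all three metals. Silver may need a separate configuration. Alternate stained and unstained donors in the queue, and include processing blanks.
4. Have a colleague who has not seen the staining score the maps against blanks and nearby tissue. Accept signal that follows the anatomy, be wary of cut edges, and inspect the spectrum behind any doubtful spot.
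5. Tabulate donors as positive by both, by X-rays only, by stain only or by neither. Divide the X-ray-only count by all stain-negative donors and give a binomial interval.
6. For double positives, regard the mapped elements as a shortlist. Remove silver from another section with potassium cyanide, following your institution's cyanide procedures, and develop it. If grains no longer form, silver is supported. If they still form, suspect mercury or bismuth.

With sound controls, an X-ray-only result suggests a form that the stain cannot develop, although proof requires speciation. A stain-only result suggests deposits too sparse for the beam. Report double negatives as undetected.

I cannot predict how many negatives will show metal. Expectations from laser ablation of the locus ceruleus do not transfer to your tissue or instrument, so step 5 must supply that number.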